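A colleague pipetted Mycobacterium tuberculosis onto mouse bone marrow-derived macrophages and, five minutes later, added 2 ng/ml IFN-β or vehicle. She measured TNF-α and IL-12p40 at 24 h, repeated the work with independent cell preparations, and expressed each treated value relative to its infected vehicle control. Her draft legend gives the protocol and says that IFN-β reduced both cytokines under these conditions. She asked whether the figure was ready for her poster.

The figure can go on the poster. A statement of suppression would need another look if it covered cells given IFN-β 8–12 h before infection, which can raise both cytokines despite increasing IL-10, or if it were used to predict the effect of receptor deletion. Her cells received bacteria and interferon only five minutes apart, which is effectively simultaneous, and lower TNF-α and p40 are the expected response. Dividing by matched infected controls is the right analysis, and the legend claims only what she tested.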